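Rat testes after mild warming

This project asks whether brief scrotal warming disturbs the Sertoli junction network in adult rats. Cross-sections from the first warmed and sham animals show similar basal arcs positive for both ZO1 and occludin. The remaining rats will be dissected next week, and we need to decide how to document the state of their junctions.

1. Record the arcs only as basal localization, because a shattered mesh can look normal when cut edge-on.
2. Fix freshly separated tubules and label them whole for ZO1, so cell borders remain traceable.
3. Project confocal stacks of the upper junctional layer alone, since the lower wall could conceal breaks.
4. Judge whether outlines connect, sampling several regions per rat because junctions change with stage.
5. Require a connected network in shams prepared simultaneously. The procedure comes from mice, so it needs this check in rats.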